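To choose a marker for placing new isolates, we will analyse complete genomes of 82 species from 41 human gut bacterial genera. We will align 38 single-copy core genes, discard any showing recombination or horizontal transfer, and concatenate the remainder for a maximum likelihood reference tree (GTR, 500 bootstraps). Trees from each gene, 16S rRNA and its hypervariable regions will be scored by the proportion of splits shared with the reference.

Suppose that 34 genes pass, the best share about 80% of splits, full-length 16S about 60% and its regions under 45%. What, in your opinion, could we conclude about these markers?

Your score responds to agreement with the concatenated tree, so it is worth asking what could produce agreement apart from a good marker. An unrooted tree of 82 species has 79 internal splits, making your scores about 63 splits for the best genes, 47 for 16S and 35 or fewer for its regions. A marker with no phylogenetic signal would share almost none, so all of these carry real information.

The main alternative is that the best genes score well because they helped build the reference, whereas 16S did not. However, an average gene supplies only about 3% of the alignment, and even a long one perhaps 10%, as a rough estimate. It could tip a few weak branches its way, but explaining your gap would require about 16 splits to depend on that one gene against the other 33. That is unlikely, particularly after removing genes with evidence of recombination or transfer. Rebuilding the reference without each leading candidate would confirm this cheaply.

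Shared compositional bias could also make the genes agree on some incorrect deep branches, since gut bacteria vary widely in GC content. That might shift a few splits, but is unlikely to reverse the ranking. The order also makes biological sense: protein-coding genes offer more variable sites among close relatives, while short 16S regions have too few sites to resolve 79 branches. Their lower scores probably reflect poor resolution more than a conflicting history.

You can reasonably conclude that the best core genes recover the genome-based phylogeny of these taxa better than full-length 16S, which in turn beats its hypervariable regions. Choose among the top genes by their recovery of within-genus and neighbouring branches and by ease of sequencing, treating differences of a few splits as ties. The 80% describes tree agreement, rather than the proportion of new isolates you would identify correctly.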